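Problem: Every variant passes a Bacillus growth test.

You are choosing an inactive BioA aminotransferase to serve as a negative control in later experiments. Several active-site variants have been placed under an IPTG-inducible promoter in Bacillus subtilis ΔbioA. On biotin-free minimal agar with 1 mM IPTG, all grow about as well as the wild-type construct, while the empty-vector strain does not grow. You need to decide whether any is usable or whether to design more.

Likely cause: Cells need only traces of biotin, so a large amount of a badly damaged enzyme may supply enough.

Remedy: Repeat the test without IPTG before designing anything new. Streak the variants and both controls on biotin-free agar with and without inducer, including 0.1 U/mL avidin in both to bind stray biotin. Confirm viability on agar with biotin and no avidin.

Let the uninduced plate decide, provided the wild type grows well and the empty vector fails. If the wild type needs IPTG, titrate up from zero and use the least that works. If all variants still grow uninduced, move to a tighter promoter and recheck the wild type.

Reading the plates: A variant that grows only with extra inducer is severely impaired and may have lost a catalytic residue. One that fails under both conditions is the better prospect for an inactive control.

Limits: Direct evidence for this rescue comes from one esterase, so check your own enzyme. Purify candidates, confirm that they are stable, and compare them with the wild type at several dilutions.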